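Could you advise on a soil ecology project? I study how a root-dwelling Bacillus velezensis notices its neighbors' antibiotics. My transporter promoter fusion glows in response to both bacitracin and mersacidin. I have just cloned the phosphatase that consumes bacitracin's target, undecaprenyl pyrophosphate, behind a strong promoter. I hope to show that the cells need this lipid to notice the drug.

Your construct could halve the glow nonspecifically, even in healthy, viable cells. Delete the phosphatase too, since accumulating the lipid may give cleaner evidence. For each strain, run subinhibitory dose series of both antibiotics, scale each curve to its own range, and fit the half-maximal dose (EC50). Your idea gains support if bacitracin's EC50 drops in the deletion while that of mersacidin, which binds another target, holds steady. Findings vary among labs and may not transfer to your isolate, so check that restoring the gene restores the EC50.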